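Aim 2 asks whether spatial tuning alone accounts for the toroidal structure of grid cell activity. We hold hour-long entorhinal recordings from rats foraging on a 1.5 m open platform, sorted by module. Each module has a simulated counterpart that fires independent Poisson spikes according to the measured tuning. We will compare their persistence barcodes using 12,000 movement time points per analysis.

A quick comparison on random time points could wrongly conclude that only the model has a torus. Such sampling suppresses recorded tori and helps Poisson ones, and high-activity selection reverses the advantage. Our primary analysis will therefore run each dataset's 12,000 most active vectors and 12,000 random vectors through one pipeline. We will treat a control model likewise, after multiplying its rates by a common oscillation (rectified, summed cosines at the recorded spectral peaks, averaging one). We expect it to mirror the recordings. All outcomes will appear together, including any reversal.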